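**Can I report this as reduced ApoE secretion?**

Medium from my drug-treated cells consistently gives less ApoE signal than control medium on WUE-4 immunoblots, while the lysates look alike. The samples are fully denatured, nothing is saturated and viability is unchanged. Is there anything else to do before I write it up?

So far you've shown reduced immunoreactivity. Some treatments increase ApoE sialylation, which weakens WUE-4 detection despite denaturation and can imitate a secretion defect.

Take SDS-free medium and lysate from both groups, and incubate half of each with neuraminidase and half with buffer, starting at one hour and 37°C. Run them together, confirming that the slow bands collapse and longer digestion adds no signal. Now compare the digested lanes, still avoiding saturation. If the gap closes there but persists in the mocks, it came from detection. Any remaining gap supports less ApoE accumulating in the medium.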